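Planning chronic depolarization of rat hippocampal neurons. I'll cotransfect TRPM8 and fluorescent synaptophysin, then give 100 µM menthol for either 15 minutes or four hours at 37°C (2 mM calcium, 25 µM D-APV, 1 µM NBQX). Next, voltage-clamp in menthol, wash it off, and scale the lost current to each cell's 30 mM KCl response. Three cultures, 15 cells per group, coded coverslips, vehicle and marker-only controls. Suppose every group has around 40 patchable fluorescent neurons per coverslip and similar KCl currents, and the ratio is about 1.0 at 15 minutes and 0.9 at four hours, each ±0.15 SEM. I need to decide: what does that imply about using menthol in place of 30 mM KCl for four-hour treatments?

Your comparison asks whether menthol still drives a KCl-sized current after hours of exposure. My first concern would be that calcium entry kills the strongest TRPM8 expressers, leaving you to patch weak survivors. To distort the result much, that would have to remove a substantial share of the transfected cells. You find around 40 patchable fluorescent neurons in every group, including the controls, with similar KCl currents, so substantial loss or deterioration is unlikely. Selecting weak survivors would also lower the four-hour ratio, which is hardly changed.

Desensitization is the next possibility, since TRPM8 adapts in the presence of calcium. Much of that should already have happened by 15 minutes, and washing menthol off measures the current that actually remains. The further decline is 0.1 with a standard error of about 0.21, so there is no evidence of rundown, although a moderate decline is not excluded. The four-hour ratio has a rough 95% interval of 0.6 to 1.2. Keep the recordings near 37°C, because cooling enhances TRPM8 and would overstate the current during incubation.

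Menthol can also affect native channels, including GABA-A receptors and voltage-gated channels. Your marker-only cells will show whether it produces appreciable holding current without TRPM8, and I would expect little compared with the 30 mM KCl response. Keep that control for your eventual synaptic readout as well.

These results support using 100 µM menthol in place of 30 mM KCl for four-hour treatments of TRPM8-transfected neurons. It sustains a depolarizing current of about the same size, roughly 90% of the KCl response, without evident cell loss. Describe the drive as comparable, since matched currents do not establish identical voltage or calcium signals, and remember that menthol targets the transfected cells while KCl depolarizes the whole culture.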